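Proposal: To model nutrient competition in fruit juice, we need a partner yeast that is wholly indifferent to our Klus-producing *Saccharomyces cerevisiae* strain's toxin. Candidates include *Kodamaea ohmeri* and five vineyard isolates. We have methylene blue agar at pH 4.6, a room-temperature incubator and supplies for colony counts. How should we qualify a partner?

Review: Your supplies suggest three tests with one dependency, and such tests can be unanimously wrong. In eye scans, intact tissue can look torn in every slice because all slices miss the same polarization of light. Here, clearing, staining and counts all depend on death or inhibition, so you could accept a responsive partner and credit its behaviour to competition.

One *K. ohmeri* strain passes all three yet forms a late, raised white halo of elongated cells. Spot the producer and its toxin-cured derivative on each candidate. Score killing at day five, then keep reading every two days, provisionally for two weeks. Compare cell shape beside both spots and in distant lawn, and accept only candidates showing no toxin-dependent inhibition, death or elongation.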